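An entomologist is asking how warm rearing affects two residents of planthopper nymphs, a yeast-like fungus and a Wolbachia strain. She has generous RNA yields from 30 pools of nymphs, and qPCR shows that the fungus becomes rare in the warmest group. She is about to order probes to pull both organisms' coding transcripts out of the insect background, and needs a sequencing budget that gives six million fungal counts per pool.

The usual design captures both residents from one total RNA library, trusting unbaited rRNA to wash off. That can yield 90% coding reads for a bacterium while leaving the eukaryote's reads full of rRNA.

To see the cost, consider the two hurdles a read must clear. It must map to the fungus, with probability m, and then be assignable to a coding gene, with probability f. From R reads we expect C = R × m × f counts, which gives R = C / (m × f).

Reads from repeated rRNA loci can clear the first hurdle but fail the second. As fungal messages dwindle, such background weighs more heavily. Hence f is planned at 0.2-0.3 for total RNA. Poly(A) selection removes most rRNA before hybridization, bringing f to 0.45-0.55 and potentially improving m.

Use the low ends for the warm group. Supposing m is 0.4, six million counts need 75 million unselected reads or about 33 million selected ones. If omitting selection also halves m, the need becomes 150 million.

First, therefore, she should split each extract, capturing the fungus after poly(A) selection and Wolbachia from total RNA. A shared library is a fallback for scant material, and untailed transcripts require an unselected library.

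Second, she should build baits from her counting annotation, because omitted genes will barely appear. She should screen baits against insect and symbiont rRNA and leave rRNA-overlapping genes uncounted. Why rRNA persists is unresolved, so this cannot replace selection.

Third, she should solve for R for each organism, starting Wolbachia at f = 0.9, and allow for duplicates.

Fourth, since the supporting evidence is slim and experience elsewhere is mixed, she should pilot the pool with least fungus. Joint mapping to all genomes, with multimappers retained, supplies m, f and the multimapping and rRNA shares. She can then update R and reconsider any unselected library dominated by rRNA.

Finally, she should downsample the completed run and check that gene discovery flattens.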